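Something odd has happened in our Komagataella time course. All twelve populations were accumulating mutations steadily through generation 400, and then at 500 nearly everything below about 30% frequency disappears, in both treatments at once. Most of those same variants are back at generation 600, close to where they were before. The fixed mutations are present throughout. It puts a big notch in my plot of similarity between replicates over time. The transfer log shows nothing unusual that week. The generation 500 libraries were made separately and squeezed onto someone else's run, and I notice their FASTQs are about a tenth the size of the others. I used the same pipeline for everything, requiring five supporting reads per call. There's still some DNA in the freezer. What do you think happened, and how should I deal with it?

The notch is almost certainly caused by low sequencing depth. With five supporting reads required, a sample at 150-fold coverage can reveal variants down to about 3%, but at 15-fold they need to be around 33%. That matches your threshold, and explains why fixed mutations survived and the others returned at 600.

To confirm it, check the mapped depth, then downsample the generation 400 or 600 reads to match and rerun the pipeline. You should get the same notch.

I would then resequence generation 500 to the usual depth. If the libraries remain and their duplication rate is low, just run them again and merge the reads. Otherwise, make new ones from the frozen DNA, including one generation 600 sample as a batch control if you can.

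If resequencing isn't practical, leave that point out of the similarity plot and explain why in the legend. For individual trajectories, you can count reads directly at sites known from other time points and plot the frequencies with binomial intervals, treating poorly covered sites as missing rather than zero. Avoid lowering the five-read requirement for new calls, since that admits errors without recovering the lost information.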